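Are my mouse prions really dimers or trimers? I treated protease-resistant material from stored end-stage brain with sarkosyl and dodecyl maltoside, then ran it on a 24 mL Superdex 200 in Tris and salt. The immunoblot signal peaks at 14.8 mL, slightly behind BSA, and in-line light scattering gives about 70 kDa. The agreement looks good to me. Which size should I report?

Such peaks can arise when large prions stick to the column, apparently until the sample's micelles release them. Those micelles can also supply your 70 kDa scattering, so inject detergent alone to check. Then run load and peak on sucrose velocity gradients with monomer and size standards, matching sample density to the top and including a detergent-containing gradient. If the methods disagree, report the sedimentation bound. End-stage particles are mostly hundreds of kilodaltons to megadaltons, though early or in vitro amplified material can be mainly small. Labs' findings are mixed, so measure yours before naming a size.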